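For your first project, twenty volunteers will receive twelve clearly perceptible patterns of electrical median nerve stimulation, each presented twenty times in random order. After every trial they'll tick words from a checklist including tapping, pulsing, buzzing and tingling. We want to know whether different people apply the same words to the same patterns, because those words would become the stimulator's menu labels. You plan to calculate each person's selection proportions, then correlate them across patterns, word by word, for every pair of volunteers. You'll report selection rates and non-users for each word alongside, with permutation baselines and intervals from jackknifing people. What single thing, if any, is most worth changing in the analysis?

Each correlation measures whether two people's use of a word rises and falls over the same twelve patterns. A high value could conceal very different overall willingness to tick that word, but the reported selection rates expose this. Chance alignment is covered by the permutation baselines, and jackknifing people respects the dependence among the 190 pairs. Random ordering keeps adaptation from systematically favouring particular patterns.

A low value is harder to interpret. Two volunteers might each apply “buzzing” consistently, but to different patterns. Alternatively, both might tick it about half the time for every pattern, leaving only sampling noise to correlate. These cases can produce the same overall selection rates, no non-users and the same near-zero correlation. Neither the permutation baseline nor the interval separates them.

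Twenty repetitions give each proportion a standard error of up to about 0.11. If a word's true proportions have a standard deviation of 0.30 across patterns, that matters little. If it is 0.10, two people with identical underlying profiles would correlate at only about 0.45. Clearly perceptible patterns need not differ much in how buzzing or tingling they feel, so the second case remains plausible. The distinction also affects the menu: consistent but personal usage calls for individually calibrated labels, whereas a word that separates patterns for nobody should be dropped.

The existing trials can settle this. Each person's twenty repetitions can be split repeatedly into halves, and each word's profile correlated with that person's other half and with other people's halves, so that both comparisons carry the same amount of sampling.

The main remaining risk is mistaking unreliable profiles for disagreement between people. The change most worth making is to report within-person split-half reliability for each word as the benchmark for between-person agreement.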